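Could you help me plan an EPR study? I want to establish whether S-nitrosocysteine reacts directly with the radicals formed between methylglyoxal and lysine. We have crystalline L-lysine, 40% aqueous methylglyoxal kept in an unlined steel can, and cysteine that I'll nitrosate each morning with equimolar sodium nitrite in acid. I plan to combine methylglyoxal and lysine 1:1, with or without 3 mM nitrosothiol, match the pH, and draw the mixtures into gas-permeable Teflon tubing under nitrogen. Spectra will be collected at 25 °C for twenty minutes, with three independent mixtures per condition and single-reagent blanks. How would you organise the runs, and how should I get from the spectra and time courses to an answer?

Methylglyoxal and lysine form Schiff bases whose electron transfer reactions give radicals near g = 2.00. EPR reports the balance of their formation and loss, so anything affecting either can look like scavenging.

That makes the steel can a real problem. Aqueous methylglyoxal is acidic and corrodes bare steel. Even roughly 50 ppm iron is about 1 mM in the stock, leaving tens of micromolar after a thirtyfold dilution. That can alter radical production, promote nitrosothiol breakdown and form dinitrosyl iron complexes near g = 2.03. Single-reagent blanks will miss chemistry that needs the full mixture.

Start with fresh, preferably distilled, methylglyoxal stored in glass. Run mixtures with and without nitrosothiol, each with and without about 1 mM DTPA, plus an iron-spiked comparison. Add controls containing cysteine, nitrite, decomposed nitrosothiol or an independent NO donor. Check the nitrosothiol near 335 nm daily, protect it from light, randomise run order and fix the delay before scanning.

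Plot double-integrated radical signal against time, quantifying any g = 2.03 signal separately. Also add nitrosothiol after radicals have accumulated, to help distinguish removal from suppressed formation.

Faster, dose-dependent loss that survives chelation and exceeds the effect of comparable NO release supports direct reaction, though confirmation needs product analysis. Loss abolished by DTPA points to metal catalysis. With the present stock, a smaller signal cannot establish a direct reaction.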